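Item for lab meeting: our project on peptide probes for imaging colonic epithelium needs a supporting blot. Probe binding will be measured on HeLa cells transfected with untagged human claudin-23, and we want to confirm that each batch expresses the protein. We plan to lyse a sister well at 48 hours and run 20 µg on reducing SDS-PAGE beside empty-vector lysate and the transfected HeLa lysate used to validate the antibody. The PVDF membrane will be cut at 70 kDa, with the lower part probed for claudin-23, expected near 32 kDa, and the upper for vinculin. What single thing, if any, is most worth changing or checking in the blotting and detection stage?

All I need from this blot is evidence that each transfected batch makes claudin-23. The signal will be antibody bound to something near 32 kDa, so I first consider whether that could be another protein. An endogenous cross-reacting species, or one induced by transfection itself, should also appear in the empty-vector lane. A band specific to the claudin transfection that aligns with the validation lysate would be convincing, even without a tag.

A blank lane could mean failed expression, but also poor transfer, inactive antibody or exhausted substrate. The validation lysate sits on the same strip and would disappear with any of those detection failures. Vinculin separately tells me whether the test lane received lysate. Since the positive control is also transfected HeLa, it is a good match for both background and protein processing.

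Next I consider the cut. Vinculin runs at roughly 120 kDa and claudin-23 near 32 kDa, leaving ample room on either side of 70 kDa, even if the claudin migrates somewhat anomalously, as membrane proteins can. Claudins can also aggregate on heating and run high, which would put some material on the wrong strip. However, the antibody has already been validated on this kind of lysate, and with the same sample handling I have no reason to expect the monomer to vanish. A 32 kDa protein is also well retained on ordinary PVDF.

The blot will not establish surface localisation or the fraction of cells expressing the protein, but neither is the claim it is meant to support. Likewise, saturation of the vinculin band would matter for quantification, but hardly for a yes-or-no answer.

I see little risk of a misleading result that the existing lanes would fail to expose. I would change nothing in the blotting or detection and run it as planned.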